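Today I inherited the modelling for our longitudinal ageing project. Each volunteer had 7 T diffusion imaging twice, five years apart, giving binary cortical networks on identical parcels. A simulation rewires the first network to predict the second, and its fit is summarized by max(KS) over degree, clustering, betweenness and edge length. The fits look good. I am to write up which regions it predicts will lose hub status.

The claim concerns particular hubs, yet my only evidence compares distributions. That score chiefly rewards short-range structure. At matched lengths, misplacing short edges hurts it more, through clustering, while misplacing long edges does more to change the hubs. I need a separate long-range test. I will divide correctly predicted edges by observed follow-up edges within three bands, cut at 30 and 90 mm, and correlate predicted with observed degree ranks. If the longest band or the correlation is poor, I cannot name vulnerable regions from this simulation.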